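A yeast microscopist would assume that a drug which binds a membrane lipid will push a fluorescent probe off it. Yet I read that a probe for the lipid PIP2 stays put through hours of neomycin. It probably occupies the lipid and shields it, making an active drug look idle.

My other reading concerns Cas12a, an enzyme programmed to detect a chosen DNA sequence. Unrelated DNA slows detection, probably because the enzyme lingers at partial matches. In both cases, an effect looks feeble, probably because something else has claimed what it needs.

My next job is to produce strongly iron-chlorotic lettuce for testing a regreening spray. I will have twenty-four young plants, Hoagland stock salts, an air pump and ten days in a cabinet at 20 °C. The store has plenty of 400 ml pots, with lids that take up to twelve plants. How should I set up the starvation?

Filling those lids would put many claimants on one stock, leaving less for each. Neighbouring roots would stand where the probe and the unrelated DNA do. What corresponds to the lipid or the enzyme? I would have guessed trace iron, and crowded the plants deliberately.

For that I need a fact from Arabidopsis, where crowding keeps leaves greener. Iron starvation induces transporters that also import manganese and zinc, and these seem to drive part of the yellowing. Crowded plants accumulate less of both. If lettuce is similar, full pots would leave my spray little to correct.

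Unlike a sample's background DNA, my competitors are easy to separate. I'll start from one plant per 400 ml, leaving out only iron and keeping manganese and zinc at normal Hoagland strength, with one renewal schedule throughout. Since lettuce may differ, I'll first raise spare seedlings at one, four and twelve per pot, each with iron-supplied controls, and adopt the density giving the largest loss of young-leaf chlorophyll.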